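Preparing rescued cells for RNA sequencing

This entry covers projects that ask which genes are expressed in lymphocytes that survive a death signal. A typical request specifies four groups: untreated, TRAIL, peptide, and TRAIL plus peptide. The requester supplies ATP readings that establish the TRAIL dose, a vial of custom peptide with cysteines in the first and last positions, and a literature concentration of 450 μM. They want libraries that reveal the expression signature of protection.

1. Compare the termini on the vial's certificate with those in the source paper's methods. H- and -OH indicate free ends, and Ac- and -NH2 indicate caps. Papers often shorten a capped peptide to its bare sequence, which a supplier will make uncapped. This check matters most, because the capped form can protect while the uncapped form severely damages cells.

2. Hold the sequencing if the ends are free, and reorder the peptide and its controls acetylated and amidated. Until shown otherwise, expect uncapped material at 450 μM to cause injury. Its supposed protection signature would describe stressed and dying cells, and subtracting the peptide-only group cannot recover a rescue that never happened.

3. Reduce the capped stock for 30 minutes at 37°C with at least one dithiothreitol per disulfide, since oxidized peptide protects less well. Confirm free thiols with Ellman's reagent, correcting for dithiothreitol. Equalize carryover across groups, because the reductant also alters gene expression.

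4. Titrate peptide alone from about 10 to 600 μM with the medium, density and duration intended for harvest. Compute viability as 100 × (treated − blank)/(untreated − blank), and reject doses below roughly 90%. This keeps peptide injury out of the libraries.

5. Run any uncapped stock alongside. Evidence for its toxicity is sparse, so no safe dose can be assumed. If damage appears, add catalase to test the unproven idea that peroxide is responsible.

6. Pilot the rescue by adding peptide and TRAIL simultaneously. Include a cysteine-to-serine analog to test thiol dependence. Healthy analog wells do not clear the cysteine peptide of toxicity.

7. Require both preserved ATP and intact membranes before extracting RNA. Cells that exclude dye but have lost ATP may only be dying more slowly, and their transcripts would be mislabeled as those of survivors.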